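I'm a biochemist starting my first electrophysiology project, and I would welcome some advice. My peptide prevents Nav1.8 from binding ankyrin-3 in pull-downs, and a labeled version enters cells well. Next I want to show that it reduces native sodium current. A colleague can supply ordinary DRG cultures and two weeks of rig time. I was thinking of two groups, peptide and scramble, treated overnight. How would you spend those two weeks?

I would spend the first days making sure you can sensitize the cultures. Your two groups would probably come out alike, because freeing Nav1.8 from ankyrin has little detectable consequence until a neuron is sensitized or injured.

Start by exposing scramble-treated cells to 250 µM 8-Br-cAMP for half an hour at 37°C and patching straight away. You hope to see about twice the total sodium conductance of unstimulated cells. Published support is modest, so this pilot is your evidence that the approach suits your cultures. Check that stimulated cells tolerate your peptide dose, too.

For the main experiment, give peptide or scramble a full 24 hours, then apply that same stimulus as the last step before each recording. Choose small neurons, include 500 nM tetrodotoxin, and interleave treatments daily. If the scatter is about as large as the expected difference, aim for roughly 16 cells in each stimulated group, plus a few resting cells per treatment.

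Success means lower conductance than stimulated scramble, perhaps by a third or so, with no decrease at rest.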